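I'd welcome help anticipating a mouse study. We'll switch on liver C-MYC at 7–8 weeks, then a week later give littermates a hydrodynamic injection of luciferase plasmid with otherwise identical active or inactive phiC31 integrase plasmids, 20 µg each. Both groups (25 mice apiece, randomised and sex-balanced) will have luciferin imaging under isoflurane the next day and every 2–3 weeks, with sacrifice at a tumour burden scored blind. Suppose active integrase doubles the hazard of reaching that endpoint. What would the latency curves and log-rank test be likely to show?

The inactive integrase control is what makes this comparison interpretable. Hydrodynamic liver injury, plasmid DNA, luciferase and repeated imaging under isoflurane could conceivably shift MYC tumour latency, but both groups get them at the same doses and on the same schedule. With randomised littermates and blind scoring, a difference can be attributed to integrase activity.

Both Kaplan–Meier curves should stay flat initially, then the active integrase curve should fall faster. Doubling the hazard squares the fraction remaining, so when half the controls have yet to reach the endpoint, only about a quarter of the active group will remain. Median latency will be shorter, though probably far from halved, because tumours tend to cluster after a lag.

If nearly all 50 mice reach the endpoint, the expected log-rank z is roughly ln(2) × √(50/4), or 2.45, corresponding to p around 0.01–0.02. Power at the two-sided 5% level is roughly two-thirds. You will most likely see significantly earlier tumours with active integrase, although about one such experiment in three would miss significance.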